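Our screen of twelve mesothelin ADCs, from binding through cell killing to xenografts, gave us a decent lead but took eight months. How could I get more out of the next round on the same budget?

I'd spend less on ranking binders and drop candidates that fail specific cell binding or internalization before conjugation. Bin the antibodies by epitope, then test binding and uptake, titrating well above Kd, on high, moderate and knockout mesothelin lines. Include soluble mesothelin as a competitor, since shed antigen can divert your ADC. Membrane-proximal binders often escape this.

Conjugate only four to six, spanning affinities and epitopes, at matched drug loading, and check binding, aggregation and plasma stability alongside killing. Take two or three into mice against your lead and an isotype ADC, implanting early enough that tumors are ready when the conjugates are. Include a moderate-affinity binder even if it kills no better than isotype in culture, since it may penetrate tumors better and clear more slowly. Only the mice will tell you whether that holds for mesothelin. A single, partially effective dose separates candidates better than a curative one, especially if you follow regrowth for six to seven weeks.

If your lead already binds and internalizes well and gives durable control at low doses, put the budget into comparing linkers and payloads on that antibody. Either way, cut any ranking assay that changed no decisions last time.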